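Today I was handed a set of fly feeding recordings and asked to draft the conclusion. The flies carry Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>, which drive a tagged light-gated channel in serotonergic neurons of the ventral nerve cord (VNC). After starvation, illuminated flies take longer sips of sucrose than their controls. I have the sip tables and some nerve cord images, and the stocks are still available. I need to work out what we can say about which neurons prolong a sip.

This genotype can also label a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells match sugar-responsive neurons, though only by position, so writing "VNC" could misplace a brain effect. I will image the tagged channel with serotonin co-staining in several brains and count both clusters. Meanwhile, my draft will read, "Activating Trh/tsh neurons, taken to include VNC, SEL and PLP cells, lengthened sips in starved flies." I can credit the VNC only if longer sips persist with brain expression verifiably absent.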